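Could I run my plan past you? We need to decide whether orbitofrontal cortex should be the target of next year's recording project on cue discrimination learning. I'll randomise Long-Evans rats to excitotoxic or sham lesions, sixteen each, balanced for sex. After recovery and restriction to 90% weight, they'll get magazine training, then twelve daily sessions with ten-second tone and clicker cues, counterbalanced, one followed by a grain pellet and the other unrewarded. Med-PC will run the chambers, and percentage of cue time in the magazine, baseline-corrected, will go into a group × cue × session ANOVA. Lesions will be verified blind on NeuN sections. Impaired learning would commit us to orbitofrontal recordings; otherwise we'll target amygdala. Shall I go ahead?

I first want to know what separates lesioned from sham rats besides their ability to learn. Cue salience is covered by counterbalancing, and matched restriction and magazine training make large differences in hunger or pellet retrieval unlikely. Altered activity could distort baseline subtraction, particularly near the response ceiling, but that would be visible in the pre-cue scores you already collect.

What those scores would not show is a change in how a rat responds once the cue starts. Could two rats know equally well which sound brings food, yet differ in magazine time? One might enter and wait, another might make several brief checks, and a third might arrive promptly without staying. Only the first would score highly on your measure.

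If such habits vary at random, they add noise to a comparison of sixteen rats a group. If the lesion shifts them, they add bias, and a frontal lesion could plausibly affect restlessness or willingness to wait. Rats that switched from waiting to checking would look impaired with their learning intact, while rats that lingered once inside could conceal a real deficit. I cannot say that either will happen, but time alone could not tell you, and either could misdirect a year of recording.

Go ahead, but change the scoring first. Have Med-PC timestamp every entry and exit, and run your ANOVA on entries, first-entry latency and time. Specify in advance a composite of the three, with latency reversed and each z-scored within rat across all cues and sessions. Base the target on whether lesions weaken discrimination in that composite, and read a difference confined to time as a possible change in response style.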